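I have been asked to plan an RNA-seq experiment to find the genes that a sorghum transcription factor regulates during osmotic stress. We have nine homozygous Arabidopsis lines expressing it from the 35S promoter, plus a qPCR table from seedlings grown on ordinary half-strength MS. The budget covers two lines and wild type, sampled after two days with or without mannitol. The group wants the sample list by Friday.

The usual choice would be the top two lines in the table, but those values describe unstressed plants. Stress can alter 35S activity and RNA stability. If mannitol removes much of the transcript, I will be sequencing plants that barely overexpress the factor, and real targets will go missing.

So Friday's list must be provisional. First I will grow all nine lines and wild type with and without mannitol, using three independent pools each and the dose, age and harvest time planned for sequencing.

With references that are stable on mannitol, I will calculate ΔCt = Ct(transgene) − mean Ct(references), then retention = 2^−(ΔCt on mannitol − ΔCt in control). A value near one means expression held, and I will judge any drop against the scatter among pools. The two lines with the lowest ΔCt on mannitol get sequenced.

If one line drops, I can pass over it. If several independent lines drop, the construct needs investigating before we spend the budget. Nobody knows how often this happens, but one qPCR experiment will settle it for us.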